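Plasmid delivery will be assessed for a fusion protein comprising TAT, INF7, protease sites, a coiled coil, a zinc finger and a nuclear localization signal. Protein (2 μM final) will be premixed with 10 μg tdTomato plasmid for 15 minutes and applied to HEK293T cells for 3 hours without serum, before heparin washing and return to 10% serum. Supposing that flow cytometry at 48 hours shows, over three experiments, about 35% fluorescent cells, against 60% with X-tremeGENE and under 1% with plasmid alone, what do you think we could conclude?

My first question is whether cells could fluoresce without successful delivery. TAT complexes stick to surfaces and linger in endosomes, which can mislead when the cargo itself is labelled. Here, though, neither protein nor plasmid is fluorescent. A tdTomato signal requires DNA to reach the nucleus and be expressed, so incomplete heparin washing cannot itself create positives.

I also wonder about toxicity from a membrane-active protein during three serum-free hours. Dying cells can autofluoresce, but HEK293T cells generally tolerate that interval, and autofluorescence is very unlikely to mimic bright tdTomato in a third of live, single cells. Cell recovery would matter for any claim that the method is gentle.

I would conclude that the protein delivers expressible plasmid to HEK293T cells, far above plasmid alone and reaching a little over half the fraction achieved with X-tremeGENE under these conditions. That does not yet show that each domain contributes. In particular, these cells divide, so plasmid could enter the nucleus during mitosis without help from the localization signal. Domain deletions would address the mechanism, while delivery in serum or to non-dividing cells would need separate tests.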